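Engineered E. coli can be given the job of turning acetate into butanediol. They grow badly on acetate, so we help them along with yeast extract. But they make product from the extract too, and a flask with no acetate yields nearly as much as a flask with it.

Now take legumes, which are often raised on a trace of nitrate. Even that trace can lower transcripts for leghemoglobin, the oxygen carrier in root nodules, so a test dose of nitrate may look weaker than it is. In both cases, the control has been getting a version of the treatment.

Keep that in mind as we move to the brainstem.

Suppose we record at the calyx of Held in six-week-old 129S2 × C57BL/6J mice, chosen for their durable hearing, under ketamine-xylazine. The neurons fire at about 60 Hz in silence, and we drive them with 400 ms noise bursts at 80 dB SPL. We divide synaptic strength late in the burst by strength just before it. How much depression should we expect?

Look at the denominator. We're calling it untreated, yet the preparation is generating the very input we mean to apply. Whenever that happens, part of the response is over before we start measuring.

Here the input is spikes, and spontaneous firing is our yeast extract, our trace of nitrate. It has probably depressed the synapse already. So expect a ratio near one, and a strong temptation to announce that this synapse resists depression.

We can't leave spikes out of a recipe, so we choose a quieter animal. Use pure C57BL/6J at 30–60 days, and check their hearing with auditory brainstem responses. Their spontaneous rates are less than half those of the hybrids. Measure that rate in every cell, and analyse cells below 20 Hz separately. They'll be only a third to a half of your sample, but in them you should see strength fall to roughly 60% of baseline.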